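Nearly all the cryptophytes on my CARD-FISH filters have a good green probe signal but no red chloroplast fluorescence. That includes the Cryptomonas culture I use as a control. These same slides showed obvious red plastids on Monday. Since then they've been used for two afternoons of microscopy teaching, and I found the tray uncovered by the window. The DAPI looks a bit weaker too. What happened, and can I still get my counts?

The plastids have almost certainly photobleached under the microscope lamps and daylight. Their pigments fade much faster than the deposited CARD-FISH dye, and the loss in your Cryptomonas control, along with the weaker DAPI, fits that well. The red signal won't recover.

You can still count total cryptophytes, scoring green cells that have a DAPI-stained nucleus. If the nuclei are too faint, rinse off the mountant, restain with DAPI at about 1 µg/mL for 5 to 10 minutes and remount in antifade. Check that nearly all control cells are still probe-positive, and compare with any counts from Monday, since dim cells may have dropped out in heavily viewed areas.

You can't reliably separate pigmented from colourless cells on these slides, because bleached algae would be scored as heterotrophs. For that, use any photographs from Monday or hybridise new sections from your frozen filters, including the culture and confirming that its plastids are red before scoring. If no filter remains, report totals only, or estimate the larger pigmented forms from parallel Lugol's samples if you have them.

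Keep the next slides boxed at -20 °C, and photograph the red channel first and DAPI last, since UV bleaches plastids quickly. Once counted, the faded set can go to the teaching class.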